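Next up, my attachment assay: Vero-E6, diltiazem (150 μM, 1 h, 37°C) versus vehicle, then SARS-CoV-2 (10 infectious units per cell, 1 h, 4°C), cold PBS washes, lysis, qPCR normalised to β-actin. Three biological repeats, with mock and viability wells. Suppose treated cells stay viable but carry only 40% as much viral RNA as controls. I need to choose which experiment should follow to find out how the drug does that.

At 4°C, uptake and replication are negligible, so your signal should represent bound virus. I'd first ask whether the dose saturates binding. Ten infectious units might mean very roughly 10,000 genomes or more per cell, but a virion diffuses only about 0.1 mm in a cold hour, so perhaps a tenth reach the monolayer. That is some thousands of particles against plausibly thousands to tens of thousands of ACE2 molecules, plus far more heparan sulfate sites. Whether limited by site number or capture rate, a lower signal still means less attachment, and nonspecific sticking would tend to understate the difference.

Could β-actin create the result? It would have to rise 2.5-fold, about 1.3 cycles. That abundant transcript turns over across many hours, and your cells get just one warm hour with the drug, so this is unlikely.

The same timing narrows the mechanism. Even if ACE2 synthesis stopped completely, a protein with a half-life of several hours would fall only roughly 10% to 20% in an hour. Endocytosis, recycling and shedding work over minutes to tens of minutes, so they could remove 60% of surface receptor, and chilling would preserve that state. Measuring ACE2 mRNA or total protein alone could therefore miss the effect.

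I'd next measure surface against total ACE2 in uninfected cells after the same treatment. Use cold staining of unpermeabilised cells for flow cytometry, detaching without trypsin and using an antibody that recognises monkey ACE2, or use surface biotinylation, alongside a total ACE2 blot. Lower surface ACE2 with an unchanged total is my leading expectation and would indicate redistribution. If both fall, look for shedding or degradation. If neither falls, test binding of recombinant spike receptor-binding domain and surface heparan sulfate.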